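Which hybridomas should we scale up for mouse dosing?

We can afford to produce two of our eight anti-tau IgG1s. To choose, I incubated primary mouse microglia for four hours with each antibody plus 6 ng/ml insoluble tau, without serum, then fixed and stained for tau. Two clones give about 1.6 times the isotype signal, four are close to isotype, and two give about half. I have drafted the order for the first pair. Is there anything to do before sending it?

Hold the order, because the pair at half of control are your better leads. Microglia digest tau while they take it in, and your stain shows only the remainder. Good Fcγ receptor engagement promotes that digestion and can halve staining. Without engagement, complexes appear to enter but clear poorly, and staining can double. Your bright pair may simply leave more tau undigested.

Choose this way instead.

1. Run a time course and pick an endpoint with control tau well above background. Even an early endpoint may include degradation.
2. Premix tau with each antibody at 0.01–10 µg/ml for 30–45 minutes at 37°C. Include matched isotype, tau-only and untreated wells.
3. Stain with a non-mouse antibody to a distant epitope, and measure S, the above-background tau spot area per viable cell.
4. Calculate 1 − S(candidate)/S(isotype) within each of three preparations, and rank across doses. Your dim pair currently score +0.5 and your bright pair score −0.6.
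5. Check the dim pair for blocked uptake or masked detection. Use D265A variants, or add anti-CD16/CD32 from 1.5 hours beforehand, titrating up to about 3 µg/ml. Tau should rebound, perhaps above control. A rebound with unchanged variable domains argues against masking.
6. Titrate bafilomycin A1 or chloroquine from one hour beforehand, with and without antibody. Restored staining supports lysosomal involvement. Tau-only cells brighten too, so this neither isolates antibody-driven degradation nor measures uptake cleanly.
7. Confirm delivery to acidic compartments with pHrodo-labelled antibody. Include wells without tau, since free antibody also enters. If you need uptake itself, measure tau loss from the medium as well.

Scale up the two clones that lower tau most consistently and pass these checks. The expected sizes rest on few antibodies in one culture system, and losing an epitope proves neither complete degradation nor benefit in your mice.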